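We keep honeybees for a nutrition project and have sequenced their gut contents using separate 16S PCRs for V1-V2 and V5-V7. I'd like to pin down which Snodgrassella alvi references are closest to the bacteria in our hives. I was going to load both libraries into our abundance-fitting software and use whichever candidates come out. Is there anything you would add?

Add two whole-community runs, one per region, with unchanged settings. Because the joint model fits counts, PCR bias and sequencing errors can enlarge its candidate list, and quite often one region resolves a species better.

For each run, take all S. alvi groups, spread each group's frequency evenly over its references, and scale the resulting values, p, to total one. Compute exp(−Σ p ln p), the effective number of candidates, and report all three results. Favor the lowest tentatively, verifying its candidates in both libraries, since narrower does not guarantee correct.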